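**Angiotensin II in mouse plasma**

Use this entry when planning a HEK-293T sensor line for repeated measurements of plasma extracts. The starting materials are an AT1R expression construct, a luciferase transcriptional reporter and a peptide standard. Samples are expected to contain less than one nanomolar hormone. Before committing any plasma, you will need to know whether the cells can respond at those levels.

1. **Integrate AT1R at the outset.** Use Sleeping Beauty transposition and about ten days of antibiotic selection. Simply co-transfecting receptor and reporter gives a half-maximal concentration (EC50) over a hundredfold higher, missing the physiological range that the selected pool reaches.
2. **Do not hold up integration to optimize plasmid ratios.** They alter expression and fold induction, but it is not established how far they move EC50.
3. **Transfect the reporter into the uncloned pool.** The gain holds with a transient reporter, and nearly all of it is there before cloning.
4. **Run a full standard curve and fit its EC50.** Include blanks, subnanomolar standards and saturating doses, because one bright high-dose well cannot locate the midpoint.
5. **Compare blanks with standards at the expected sample levels.** Allow for dilution in the well. EC50 is not a detection limit, so the cells must be judged where you will use them.
6. **Decide on redesign last.** A co-transfected prototype can make a usable sensor seem hopeless or in need of an amplifier. Keep, amplify or retire the circuit according to the pool's results.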